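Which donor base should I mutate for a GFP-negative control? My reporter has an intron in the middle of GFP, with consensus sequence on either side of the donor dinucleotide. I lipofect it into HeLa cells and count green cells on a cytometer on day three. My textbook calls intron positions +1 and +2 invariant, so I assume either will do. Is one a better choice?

Mutate both together. With consensus flanks, a change at +1 or +2 alone should leave a sizable positive population, possibly close to your unmodified reporter's. The surrounding bases probably hold U1 in place, and high plasmid numbers make partial splicing enough to pass the gate. You need a second hit, which can be the other donor base or a disrupted flank.

This pattern is known from only one intron, so run the double, both singles and the parent with a transfection marker, and check that the double sits at background in your HeLa cells.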